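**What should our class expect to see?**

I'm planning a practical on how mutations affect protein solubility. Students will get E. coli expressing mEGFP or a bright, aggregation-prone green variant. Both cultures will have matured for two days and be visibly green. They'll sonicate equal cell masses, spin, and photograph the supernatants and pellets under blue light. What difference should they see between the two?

**Best answer**

People often worry about immature chromophores, but two days and visibly green cells take care of that.

I'd look at your use of a separation to define a substance. A fraction collects everything that behaves alike during the procedure, so it can contain much less of its namesake than you think. Seaweed chemists meet this when they weigh a calcium precipitate as alginate and unknowingly include other polysaccharides.

Your supernatant can likewise collect both dissolved and aggregated protein. Fluorescent aggregates can stay bright, and sonication can keep them from pelleting, probably by reducing them to tiny particles. So you may see little difference, with two glowing supernatants over pale pellets. Students would conclude that the mutations don't affect solubility.

Have them judge it by mild detergent extraction, with no sonication. Use 4 mL of B-PER per gram of cells, rock for 15 minutes at room temperature, and spin above 20,000 × g for 10 minutes. Resuspend the pellets to the supernatant volume before comparing brightness. The mEGFP should be mostly in the supernatant, while the aggregator should leave more behind.

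Other labs have had mixed results, so rehearse both methods on split cultures before class. If even mEGFP leaves a bright pellet in detergent, give every sample a freeze-thaw cycle to improve lysis.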